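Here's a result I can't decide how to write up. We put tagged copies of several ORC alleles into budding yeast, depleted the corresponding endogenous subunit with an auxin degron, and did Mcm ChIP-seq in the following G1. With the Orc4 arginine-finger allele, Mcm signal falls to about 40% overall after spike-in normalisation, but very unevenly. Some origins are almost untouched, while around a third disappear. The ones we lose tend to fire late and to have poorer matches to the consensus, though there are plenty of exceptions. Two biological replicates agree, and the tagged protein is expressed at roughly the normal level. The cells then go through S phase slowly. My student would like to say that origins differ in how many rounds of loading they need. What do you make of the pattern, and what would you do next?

I would first suspect weaker ORC binding, which poor-consensus origins should tolerate worst. Besides blocking hydrolysis, Orc4 R267A can lose ATP-stimulated origin binding at higher salt and competitor levels in vitro. Whether that happens in cells is uncertain, so it needs checking.

The student's idea remains possible, since this mutation limits repeated loading in vitro, but ChIP averages over cells and cannot distinguish fewer rounds from fewer cells loading at all. A simple one-round limit should also hit heavily loaded origins hardest, and those are often early.

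I would do the following, in order:

1. Plot fold change against wild-type Mcm signal. Weak peaks can vanish below threshold through a uniform reduction, so ask whether timing and motif still matter at matched starting signal.
2. Run a degron-only control. Residual endogenous Orc4 could be supporting the untouched origins, particularly if they persist without any rescue copy.
3. Do spike-in ORC ChIP. Lost ORC suggests a binding or stability defect, whereas retained ORC with lost Mcm points to loading. Follow with gel shifts on sensitive and resistant origins at 150 mM KCl with 0.3 mg/ml competitor. If the mutant fails where wild type with ATPγS binds, lost hydrolysis doesn't explain that defect.
4. Extend the G1 arrest. Recovery would suggest slow loading.
5. Measure replication profiles to see whether lost origins stop firing, which would explain the slow S phase.

To claim different numbers of rounds, you would need to count double hexamers on individual molecules, comparing sensitive and resistant origins. For now, I'd write that "origins differ in their sensitivity to the Orc4 arginine-finger mutation, with late, weaker-consensus origins preferentially affected" and keep both weaker binding and repeated loading for the discussion.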